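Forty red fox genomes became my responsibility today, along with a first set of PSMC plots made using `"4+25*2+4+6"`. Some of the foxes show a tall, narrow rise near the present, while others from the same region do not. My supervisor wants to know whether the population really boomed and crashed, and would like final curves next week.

The standard fix is to split the first interval for all forty, but that could give false peaks to foxes that currently have none. I will therefore keep the existing runs as candidates and add `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for everyone. Fox by fox, I will pick the version whose sharpest isolated step is lowest relative to its higher neighbor, keeping the original when all look fine. If any pattern abolishes a peak, I will call it a probable artifact. If none does, I will report that stretch as unresolved, without claiming a boom.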